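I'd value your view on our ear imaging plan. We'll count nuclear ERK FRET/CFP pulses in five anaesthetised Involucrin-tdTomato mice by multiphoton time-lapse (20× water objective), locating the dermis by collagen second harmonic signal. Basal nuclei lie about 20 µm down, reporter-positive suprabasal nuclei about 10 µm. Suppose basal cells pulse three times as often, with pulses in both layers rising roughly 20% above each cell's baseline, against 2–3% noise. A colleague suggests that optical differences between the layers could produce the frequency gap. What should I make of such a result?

For optics to create that gap, they would have to either hide about two thirds of the suprabasal pulses or invent about two thirds of the basal ones. Can an extra 10 µm of tissue do either?

Depth does dim the signal, and it can attenuate CFP and FRET emission slightly differently. But that is a steady offset in the ratio, which drops out when you measure each cell against its own baseline. Deeper nuclei could also be noisier, yet your pulses are about 20% against 2–3% noise, so roughly seven to ten times the noise in both layers. Random fluctuations will almost never reach that size. As for hidden pulses, the suprabasal cells are shallower and should be the easier ones to see. The matching amplitudes also argue against one layer's pulses being squashed below detection.

So depth is not a credible explanation for a threefold gap. Taking the five mice as your replicates, I would read it as a real difference: basal cells pulse ERK about three times as often as the differentiating, Involucrin-positive cells above them.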